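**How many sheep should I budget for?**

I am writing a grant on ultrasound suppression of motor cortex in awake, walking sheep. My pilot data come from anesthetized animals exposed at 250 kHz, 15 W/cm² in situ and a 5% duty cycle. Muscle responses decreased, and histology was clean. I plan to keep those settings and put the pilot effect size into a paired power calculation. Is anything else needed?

**Best answer:** You need an effect size at a dose awake sheep will accept. Most may jerk or shake their heads at yours, despite the clean histology, so your calculation could leave you underpowered.

Run an awake pilot first. Sonicate each animal for about ten seconds, stepping down and repeating until it shows no reaction. Budget on reaching about 5 W/cm², where muscle amplitude may fall by only a few percent. Those figures are provisional, so calculate your sample size from the control-adjusted effect and variability you measure at the tolerated doses.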